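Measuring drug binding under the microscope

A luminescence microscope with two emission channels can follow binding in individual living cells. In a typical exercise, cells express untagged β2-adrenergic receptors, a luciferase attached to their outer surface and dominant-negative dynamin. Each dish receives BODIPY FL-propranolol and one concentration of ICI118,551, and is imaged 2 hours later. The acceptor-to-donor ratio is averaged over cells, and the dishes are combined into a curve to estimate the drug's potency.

The dishes should spend those 2 hours on ice. Leaving them beside the microscope seems harmless because endocytosis is inhibited, but the outward route to the plasma membrane remains open. A camera, like a plate reader, records a higher ratio whenever more tracer-bound receptors surround the luciferase. After a long wait at room temperature, dishes with little ICI118,551 give higher ratios than dishes with none, and the fitted potency becomes unreliable. The inverse agonist may draw receptors to the surface, though this has not been demonstrated. Cold incubation returns the curve to its usual form.

Stagger the dishes so that each has equal time on ice. Remove one, add substrate without washing, and image at once, keeping exposures as short as the signal permits. Subtract the ratio of a dish without tracer, then divide by the corrected ratio for tracer alone. Examine the lowest doses, with every point retained, and fit a single-site curve only if there is no reproducible rise.

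The evidence covers just this receptor and drug, so compare chilled and unchilled dishes for other pairs. Also verify that extra time on ice does not move the IC50.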